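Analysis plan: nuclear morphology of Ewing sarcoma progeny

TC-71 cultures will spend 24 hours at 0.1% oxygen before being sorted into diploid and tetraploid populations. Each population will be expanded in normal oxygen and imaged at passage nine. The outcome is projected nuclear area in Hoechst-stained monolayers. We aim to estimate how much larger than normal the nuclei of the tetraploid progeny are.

Use never-hypoxic, passage-matched diploids as the reference for every comparison. Exposed diploids can look normal at sorting and then enlarge during expansion, so dividing by their median could give a ratio near one even when both exposed populations have changed. For scale, doubled nuclear volume means about 1.6 times the area.

1. Sort both ploidies from exposed and unexposed cultures, separating tetraploid G1 from diploid G2/M cells with a cell cycle reporter.
2. Image all four fractions and the parental line after sorting and at passages three, six, and nine.
3. Calculate log2(area / reference median) and plot it in common bins chosen from the pooled data.
4. Report each median ratio and the proportion above the reference's 95th percentile.
5. Verify that the reference stays stable. If the exposed fractions converge, use their early images to identify which moved.
6. Confirm every fraction's ploidy by DNA cytometry at passage nine.

Evidence for this drift is limited to one line, so we will test for it. Purity checks and independent repeat sorts will help distinguish it from outgrowth of contaminating tetraploids.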